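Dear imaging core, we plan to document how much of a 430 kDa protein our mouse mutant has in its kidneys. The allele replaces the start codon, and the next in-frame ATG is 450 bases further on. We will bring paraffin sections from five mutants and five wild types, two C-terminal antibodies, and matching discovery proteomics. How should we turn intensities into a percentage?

Thanks for the details. A percentage needs a trustworthy zero, and your allele obstructs production without removing its source. Obstructions are often partial. Even an uninduced tetracycline switch can be largely on in Pseudomonas putida, possibly from insufficient repressor, which only cells without the reporter reveal.

If we assign your mutant's glow to background, we will obtain complete loss by definition and may overstate the knockout.

Start-codon edits can leave up to roughly 10% of normal protein, probably by downstream initiation, even with a distant ATG and no identified peptides. Your gene may differ, so please obtain an independent deletion verified to lack the transcript. We will stain it (N) with mutant (M) and wild type (W), and calculate 100 × (M − N)/(W − N) from unsaturated images. Meanwhile, we will subtract only a no-primary control and report the remainder as possible residual protein.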